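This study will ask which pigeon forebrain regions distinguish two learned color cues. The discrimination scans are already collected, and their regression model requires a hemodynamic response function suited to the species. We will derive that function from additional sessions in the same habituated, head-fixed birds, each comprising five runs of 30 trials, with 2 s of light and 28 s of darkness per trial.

Calibration sessions will be rewarded even though they involve no task. Under passive viewing these birds are likely to doze, and a weak, poorly fitted response would carry into every cue contrast.

Subject to ethical approval, water will be withheld overnight and restored afterward. Each light will include 1 s of access to about 0.2 ml. Rigid fixation leaves little motion from drinking. Jaw movements will be logged throughout, and lapses will prompt checks for sleep or satiety. Since support for this practice is observational, we will inspect amplitude against drinking across runs.

Run one will define the responsive entopallium, keeping the estimate within primary visual tissue. Remaining runs will be detrended, converted to percent change from the 2 s before each trial, and averaged. We will fit the stimulus boxcar convolved with h(t) = A[g(t; α1, β1) − c·g(t; α2, β2)], where g is the gamma density with shape α and rate β. Starting values will be α1 = 7.7, β1 = 1.74, α2 = 11.5, β2 = 0.74 and c = 0.25, with the undershoot bounded using pilot data.

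The function will describe light and water jointly, since regression cannot separate coincident events.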